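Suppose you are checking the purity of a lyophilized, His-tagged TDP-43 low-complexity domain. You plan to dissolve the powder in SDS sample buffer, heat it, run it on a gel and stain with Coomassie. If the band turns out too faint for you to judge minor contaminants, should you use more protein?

**What should you establish first?** Ask whether the signal depends on droplets. Here it does not, because SDS denatures the protein and the stain reports its amount.

**When would a weak signal mislead?** When this powder is dissolved in 10 mM phosphate at nominal pH 6.0, 200 μM looks clearer than 100 μM, and neither fuses as 40 μM does. There you image a more dilute sample before adding protein.

**What does this gel need?** A faint band means little protein in the lane, so load more and rerun it.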